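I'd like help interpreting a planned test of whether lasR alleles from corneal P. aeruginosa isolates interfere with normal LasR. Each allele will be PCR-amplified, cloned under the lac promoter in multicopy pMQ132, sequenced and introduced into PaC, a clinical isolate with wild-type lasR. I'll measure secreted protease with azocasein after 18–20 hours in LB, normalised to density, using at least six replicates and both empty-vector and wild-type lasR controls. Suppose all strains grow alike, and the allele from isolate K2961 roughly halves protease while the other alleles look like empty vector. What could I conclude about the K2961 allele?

One alternative is that the K2961 transformant picked up an unrelated change that lowers protease. Sequencing the insert deals with PCR errors, leaving a chromosomal mutation in the host. Spontaneous inactivation of a relevant gene occurs at very roughly one in a million to one in a hundred thousand divisions. Even allowing for substantial enrichment of quorum-sensing mutants in the parent culture, picking one for just this construct is unlikely. Using a few independent transformants among your replicates would settle it at little cost.

Dosage matters more for the wording. The lac promoter is effectively constitutive in P. aeruginosa unless LacI is supplied, and a plasmid at roughly ten or more copies could put the variant well in excess of native LasR. With equal amounts and random pairing, only a quarter of dimers would be fully wild type, and with a tenfold excess only about 1% would be. Halving protease therefore needs only modest interference per molecule. General plasmid burden is a poor explanation, since growth is equal and the other alleles in the same vector do nothing. The wild-type plasmid, provided it does not also lower protease, excludes a simple excess of LasR.

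The assay could flatten differences if azocasein runs short, since overnight supernatants can be very active. That would understate the reduction or hide weaker alleles, but would not create a selective twofold drop. A supernatant dilution series will confirm the linear range.

You could conclude that the K2961 allele acts as a dominant negative on protease production when expressed from a multicopy plasmid in PaC, most plausibly by interfering with wild-type LasR. The experiment would not distinguish inactive mixed dimers from competition for promoters or autoinducer, or show dominance at single copy. The other alleles show no detectable interference under these conditions, which could include some whose proteins are simply unstable.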